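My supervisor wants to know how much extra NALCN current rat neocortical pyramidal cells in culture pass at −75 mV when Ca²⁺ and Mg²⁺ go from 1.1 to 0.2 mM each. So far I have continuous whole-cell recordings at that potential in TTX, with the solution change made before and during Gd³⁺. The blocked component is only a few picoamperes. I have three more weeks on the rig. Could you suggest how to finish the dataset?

Spend those weeks recording across voltages, so that you can estimate NALCN at −100 mV and convert to −75 mV. Your few picoamperes may be a balance between NALCN and an outward current that also appears in low divalents and disappears in Gd³⁺. That current depends on voltage and seems to contribute little at −100 mV. Additional recordings at rest would all share the same bias.

First, keep TTX at 1 µM to exclude sodium window current, and switch off leak subtraction, which would remove your signal. From −70 mV, step for 50 ms to each level between −100 and −50 mV at 10 mV intervals. Collect this family at both divalent concentrations, then at both with 10 µM Gd³⁺.

Next, average each step's final 5 ms and work out, cell by cell, D(V) = [I(0.2) − I(1.1)] − [I(0.2, Gd) − I(1.1, Gd)]. The opposing current shows itself as a reversal far short of 0 mV, or as outward current that activates and then inactivates in the top two steps. Should D(V) prove linear and project to zero around 0 mV, your existing measurements are adequate.

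Then plot D(V)/V and look for a plateau at the hyperpolarized end. Without one, try steps beyond −100 mV and leave the estimate open. With one, use ΔI = D(−100) × (V − E)/(−100 − E), with E = 0 mV. At your resting potential, that is 0.75 × D(−100). Avoid a regression through the whole curve, which would bring the contamination back.

Finally, give your supervisor both this figure and the net current at −75 mV, and say "roughly" rather than "at most". The formula assumes an ohmic channel, which is disputed. NALCN expressed in cell lines can lose conductance on hyperpolarization, enough to make such an estimate two- to threefold too small, and a deeper anchor could worsen that. Check for decaying inward current during the steps, though its absence is no guarantee. The figure could also be too large if Gd³⁺ blocks other inward currents, which a knockdown would test.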